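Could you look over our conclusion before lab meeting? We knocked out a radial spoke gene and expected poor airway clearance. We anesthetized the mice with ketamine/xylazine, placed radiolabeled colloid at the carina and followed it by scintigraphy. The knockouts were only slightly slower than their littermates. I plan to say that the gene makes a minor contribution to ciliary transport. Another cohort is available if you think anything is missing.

Calling this defect minor could mislabel complete ciliary failure. Your mice were breathing, and exhalation can sustain around four fifths of normal clearance with no ciliary beat at all. Nor can you deduct an immotile strain's rate as background, since airflow takes over mainly where cilia have failed.

Use the next cohort to measure transport with breathing stopped. Euthanize both genotypes by ketamine/xylazine overdose before giving any tracer. Leave the airways unopened and hold each body level at 37°C. As soon as death is confirmed, and with matched timing, slowly deliver about 150 nL of colloid at the carina. Have the camera running within 30 seconds and collect 15 minutes, with the stomach outside the field.

Fit percent cleared against time over roughly the first five minutes, then express the knockout slope as a percentage of the littermate slope. Working cilia should keep most of their clearance, whereas immotile ones should give nearly none.

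Not every lab sees this pattern, so include a known immotile line and compare littermates with your live recordings. If littermates slow markedly, investigate cooling, delay or cannula damage.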